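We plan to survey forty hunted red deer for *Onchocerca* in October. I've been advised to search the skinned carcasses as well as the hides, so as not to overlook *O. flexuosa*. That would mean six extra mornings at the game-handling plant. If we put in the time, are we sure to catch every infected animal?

No. *O. flexuosa* can be present without your finding its nodules, and *O. skrjabini* makes none. You still need those mornings, because skinning leaves *O. flexuosa* nodules on the carcass and carries *O. jakutensis* nodules off with the hide. The evidence is visual, with no counts comparing surfaces, so I can't say how many extra infections you will gain. Hides alone, however, cannot establish scarcity. Book all six mornings, search the inner hide and the back and thigh fascia of all forty deer, and record negatives as "no nodules found".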